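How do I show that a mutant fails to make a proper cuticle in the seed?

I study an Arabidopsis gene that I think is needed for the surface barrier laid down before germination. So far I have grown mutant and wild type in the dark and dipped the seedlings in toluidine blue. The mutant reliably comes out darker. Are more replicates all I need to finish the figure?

Best answer: More seedlings will not tell you when the barrier failed. Some mutants exclude dye as embryos and only become leaky once they grow, so put the embryos themselves in the stain.

Getting their age right matters most. You want them filling the seed while still immature. Wild type only starts resisting dye at roughly mid torpedo, well after its cuticle appears unbroken, so in an early harvest everything goes blue. Stain successive wild-type ages to locate your window. Then mark newly open flowers, collect the genotypes in parallel, and make sure the mutant has developed just as far.

Dissect carefully, reject injured embryos, and carry the rest in little baskets through one minute of 0.05% toluidine blue with 0.4% Tween 20 and five changes of tap water. Compare the number stained and the area coloured across many embryos, since half or so may look normal in a defective line.

If mutant embryos leak while wild type stays pale, your seedlings become supporting evidence. If both stay pale, the defect probably appears later.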